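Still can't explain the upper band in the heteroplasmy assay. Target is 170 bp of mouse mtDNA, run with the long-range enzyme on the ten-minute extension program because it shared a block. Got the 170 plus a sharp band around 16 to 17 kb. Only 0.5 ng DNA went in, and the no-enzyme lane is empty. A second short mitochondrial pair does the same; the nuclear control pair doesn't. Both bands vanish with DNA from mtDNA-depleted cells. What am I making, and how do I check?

You are most likely copying the whole mitochondrial circle. Mouse mtDNA is about 16.3 kb, and ten minutes with a long-range enzyme can be enough to get around it. The product runs from one primer past the target, around the genome and through the target again to the other primer. That gives one genome plus the amplicon, about 16.5 kb, with a copy of the target at each end.

The short product need not swamp the reaction. With PrimeSTAR GXL, closely spaced inward-facing primers can give both bands from very little of an 8 to 11 kb circle. How the long product forms is uncertain, and your circle is larger and your enzyme may differ, so it is worth confirming.

This explains why a second mitochondrial pair does it and the nuclear pair doesn't. The empty no-enzyme lane rules out visible input DNA, and the depleted cells argue against nuclear mitochondrial insertions.

I would check in this order:

1. Run the same reaction with a 15 to 30 second extension, ideally also with an ordinary short-amplicon polymerase. The upper band should disappear while the 170 bp band stays. This is also the fix.
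2. Cut the template with an enzyme that has a single mtDNA site well outside the target, then use the original long program alongside a mock digest. Opening the circle should abolish or greatly weaken the upper band and spare the small one, making this the best test that the product goes all the way around. Choose the enzyme from your strain's sequence.
3. If you want its identity confirmed, gel purify the upper band and digest it or send it for long-read sequencing. You should see the full mitochondrial genome, with ends at your primers and a second, internal copy of each primer site. A ladder or fragments of only target sequence would instead indicate amplicon concatemers, although those rarely give one sharp band. Use a 0.6% gel and a high-range ladder, because ordinary gels compress everything in this size range.

For the heteroplasmy measurements, give the assay its own short program and rerun the affected samples. The long product carries your variant site twice, so it could distort the ratios, particularly in a restriction-based readout.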